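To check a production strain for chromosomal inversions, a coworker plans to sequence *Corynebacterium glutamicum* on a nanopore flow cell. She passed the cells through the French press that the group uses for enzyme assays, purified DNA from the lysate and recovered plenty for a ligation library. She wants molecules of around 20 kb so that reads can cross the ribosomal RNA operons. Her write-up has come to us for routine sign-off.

Make a fresh extract using Zymolyase in mixed detergents before committing a flow cell. A French press shears DNA, and physical lysis can leave this organism's genome in 2–8 kb lengths. A nanopore cannot read beyond the end of a molecule. Detergent alone is no remedy, as the cells resist it.

Do not reject Zymolyase because the wall lacks yeast glucan. The reagent is a mixture, and its protease component may assist the detergents, although that explanation remains untested.

The pellet from a 25 ml overnight culture needs 30 units of the 100T grade in 2 ml of 5 mM DTT, 2 mM EDTA, 250 mM NaCl, 1 mg/ml RNase A, 2% SDS, 2% Triton X-100 and 2% Tween-80. Warm it to 50°C for 30 minutes, then leave it for 3 hours at 37°C. Once it is syrupy, purify with phenol:chloroform:isoamyl alcohol followed by isopropanol, without vortexing.

Experience across strains is scant, so compare old and new DNA by pulsed-field electrophoresis, looking for roughly 20 kb. Check read lengths early in the run too, since they may fall well below that.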